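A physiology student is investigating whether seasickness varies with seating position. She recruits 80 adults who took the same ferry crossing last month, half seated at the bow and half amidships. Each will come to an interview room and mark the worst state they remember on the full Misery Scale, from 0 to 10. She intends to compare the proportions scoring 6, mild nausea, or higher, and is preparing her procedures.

Question 1. Should she end an interview when someone gives a 6?

Answer. No. A current rating of 6 during sustained provocative motion calls for action, because retching or vomiting may be only seconds away. These ratings describe a crossing that ended last month. Nobody is being exposed to motion, so ordinary interview arrangements are enough.

Question 2. Does using 6 as her dividing line hide passengers who went on to vomit?

Answer. It does not. Such events get lost when recording ends at the threshold. Her respondents describe the whole experience with the whole scale, so anyone who remembers vomiting marks 10 and is counted.

Question 3. How should she compare the groups?

Answer. She should proceed as intended. In each group, she divides the number scoring at least 6 by 40. She then reports the difference in proportions with a 95% confidence interval, using Fisher's exact test if she wants a significance test. As in any such survey, she should note that memory is imperfect and that seats were not randomly assigned.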